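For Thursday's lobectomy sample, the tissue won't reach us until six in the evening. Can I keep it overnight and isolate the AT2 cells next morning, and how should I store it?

Yes, AT2 cells generally isolate well after a night in the cold, with perhaps a modest drop in yield.

On arrival, rinse off the blood and cut the tissue into pieces of about 1 to 2 cm. Submerge them in at least five to ten volumes of cold DMEM/F12 with HEPES, penicillin/streptomycin and amphotericin B, or use HypoThermosol or MACS Tissue Storage Solution if you have it. Lung floats, so fill the tube to the top. Keep it at 4 °C, away from anywhere it could freeze.

Leave mincing and digestion until Friday morning, aiming to start within 24 hours of resection, and add 10 µM Y-27632 for the first few days of culture. If you want baseline RNA or histology, freeze or fix a piece on Thursday.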